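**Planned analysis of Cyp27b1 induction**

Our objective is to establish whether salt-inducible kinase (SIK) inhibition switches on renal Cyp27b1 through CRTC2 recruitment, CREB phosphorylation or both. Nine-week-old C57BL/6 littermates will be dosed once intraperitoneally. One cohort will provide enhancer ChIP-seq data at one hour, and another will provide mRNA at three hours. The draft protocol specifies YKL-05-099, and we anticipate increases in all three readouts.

The natural first analysis would test YKL-05-099 against vehicle and place every increase downstream of SIKs. However, this compound also raises circulating parathyroid hormone (PTH), which probably drives the phospho-CREB response. We will therefore base the main inference on SK-124, which recruits CRTC2 and induces the gene with neither PTH nor phospho-CREB rising.

YKL-05-099 and injected PTH will serve as comparators, with PTH chromatin taken at 30 minutes to catch its brief phospho-CREB response. Every treatment will have a matched vehicle.

Serum will be analyzed first, since findings are not consistent between laboratories. PTH will be compared with vehicle at 0.5, 1 and 3 hours and at tissue collection. We will also assay FGF23, which rises with both inhibitors and represses Cyp27b1.

Binding will be expressed as treated over vehicle normalized read density, with raw counts reviewed for low baselines. Responses limited to PTH and YKL-05-099 will be reported as probably hormone-driven. Responses common to both inhibitors, and seen with PTH unchanged, will be reported as probably on-target, though not necessarily direct.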